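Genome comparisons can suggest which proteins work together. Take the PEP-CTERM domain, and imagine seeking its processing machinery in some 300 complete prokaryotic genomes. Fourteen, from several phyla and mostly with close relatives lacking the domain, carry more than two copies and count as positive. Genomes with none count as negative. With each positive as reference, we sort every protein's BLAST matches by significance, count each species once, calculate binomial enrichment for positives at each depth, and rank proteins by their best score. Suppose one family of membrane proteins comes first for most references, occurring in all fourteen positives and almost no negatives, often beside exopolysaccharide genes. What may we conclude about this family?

Let's start with what ordinary phylogenetic profiling was built for: families with clear orthologues, which we can score as present or absent. It relies on complete genomes, sensible family boundaries and a trait scattered enough that co-occurrence means more than common descent. Our genomes are complete, and requiring more than two copies protects us against stray matches to a short domain. We don't know the partner's family boundary, but scanning down each BLAST list lets the data locate it.

Could choosing the best depth manufacture a winner? Positives make up 14 of 300 genomes, or about 0.047, so fourteen in a row has a binomial probability of roughly 2 × 10⁻¹⁹. A few intervening negatives cost us a few orders of magnitude. Several thousand proteins at a few hundred depths give us roughly a million tries per reference, far too few to close that gap.

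Shared ancestry is the fairer worry, because the binomial treats species as independent. If our positives formed one clade, any clade-specific protein would score well. But they span several phyla, and most have close relatives lacking the domain, while the candidate is absent from almost all negatives. Ancestry would make those relatives resemble each other, yet we repeatedly see domain and family present or absent together. Dependence inflates the nominal significance, and the different references aren't independent tests, but neither plausibly explains that pattern.

We may conclude that this family is very likely functionally linked to PEP-CTERM proteins and is the leading candidate for their processing machinery. Its membrane location suits a role in recognising or cleaving a C-terminal membrane anchor, and its neighbours suggest a sorting system associated with exopolysaccharide production. Sortase-like chemistry remains a hypothesis, which we could test by deleting the gene and following cleavage and localisation of a PEP-CTERM protein.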